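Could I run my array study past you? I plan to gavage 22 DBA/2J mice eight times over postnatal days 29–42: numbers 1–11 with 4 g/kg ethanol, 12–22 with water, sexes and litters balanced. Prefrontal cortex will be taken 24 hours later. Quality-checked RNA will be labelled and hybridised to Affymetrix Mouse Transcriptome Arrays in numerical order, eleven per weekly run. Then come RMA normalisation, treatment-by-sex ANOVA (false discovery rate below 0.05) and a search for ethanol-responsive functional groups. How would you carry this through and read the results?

I'll start with the dosing. A roughly 15 g mouse receives 60 mg ethanol, or a manageable 0.24 mL at 25% w/v. At a rough clearance of 0.6–0.9 g/kg per hour, that is gone within about seven hours. Lingering ethanol therefore won't matter at 24 hours, although the lasting changes could include withdrawal.

Next I follow the numbers onto the arrays. The first run fills at eleven, exactly where the ethanol group ends. Every ethanol sample is processed in week one and every control in week two, so treatment and run are the same variable.

Could the run effect be small enough to ignore? I'd expect most ethanol effects in cortex to be roughly 10–30%, and differences in labelling, hybridisation and washing can readily match that. RMA aligns overall intensity distributions but leaves probe-specific shifts. With an illustrative standard deviation of 0.15 log2 units, a 20% run shift is about four standard errors, enough to produce convincing false hits. Because such shifts can track GC content and abundance, they can also produce enriched functional groups. Batch correction would remove the ethanol effect along with them.

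I would keep the animal protocol but reallocate the samples before extraction: six ethanol and five water in one run, five and six in the other, spreading sexes and litters across both and randomising order. I would then normalise all arrays together and fit treatment, sex, their interaction and run, accounting for litter. If they have already been run in numerical order, the treatment list cannot be attributed to ethanol, and I would relabel and rehybridise the stored RNA in mixed runs.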